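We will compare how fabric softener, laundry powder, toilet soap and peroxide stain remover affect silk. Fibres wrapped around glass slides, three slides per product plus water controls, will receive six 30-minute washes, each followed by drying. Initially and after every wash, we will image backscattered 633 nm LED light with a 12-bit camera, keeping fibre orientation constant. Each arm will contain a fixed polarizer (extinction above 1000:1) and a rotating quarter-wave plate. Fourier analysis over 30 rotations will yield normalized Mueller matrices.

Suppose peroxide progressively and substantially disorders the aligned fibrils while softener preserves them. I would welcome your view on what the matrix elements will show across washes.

Aligned fibrils make silk birefringent and its scattering direction-dependent, and disorder averages both properties away. Optical imperfections are unlikely to mimic or conceal a substantial change. Polarizer leakage is below 0.1%, normalization removes overall brightness changes, and wave-plate or camera errors are shared with the water controls, so they would not grow selectively with peroxide washing.

With fibres along the reference axis, peroxide should progressively shrink m12 and m21 (diattenuation and polarizance) and the retardance-related m34 and m43. The gap between m22 and m33 should narrow as the silk becomes more isotropic. Softener-treated silk should stay close to its initial values, so the two treatments will diverge over the six washes.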